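When you measure the temperature optimum of a slow-growing ammonia oxidizer, it is unsafe to grow one batch per temperature and report the fastest. A cold-adapted soil archaeon in pure culture can produce nitrite fastest at a temperature where it then slows with each transfer, even beyond the second passage. A few degrees warmer, it can nearly stop after one transfer. The warmest temperature with activity is therefore also an unsafe estimate of the upper growth limit.

Passage the cultures before naming an optimum. This costs extra incubations, but can lower the answer by about 3 °C.

1. Start triplicates from one culture across your temperature range, for example 4–28 °C, including the maintenance temperature. Dark, unshaken cultures in your usual medium with 1 mM ammonium are a workable setup.
2. Measure nitrite colorimetrically and calculate rates from the linear portions of semi-log plots.
3. Transfer the cultures at the fastest and next warmer temperatures repeatedly, keeping each at its own temperature. As starting values, use a 20% v/v inoculum taken at 600–700 μM nitrite.
4. Compare rates across passages and reject temperatures where they keep falling. Three passages in total is a reasonable starting point, though not a proven threshold for lasting stability.
5. Allow a year or more for the cold end, and expect that oxidation at 4 °C may still be incomplete.

Nitrite tracks biomass during balanced growth, but metabolism can continue for a time at temperatures that do not support sustained growth. The cause of the progressive slowdown is unknown. One possibility is that heat damage accumulates too slowly to show within the roughly 2.3 doublings a 20% inoculum allows. Another is that warm cultures get transferred in a later growth phase or with unevenly sampled clumps, which could make you reject a sustainable temperature.

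To check a doubtful result, transfer well-mixed triplicates at both the apparent optimum and the maintenance temperature, matching nitrite and dilution. If only the apparent optimum slows, test a cooler temperature; if both slow, check the medium and handling; if both hold, confirm with another passage.

This decline is known from Candidatus Nitrosocosmicus arcticus Kfb in one liquid medium. Other strains, soil and gradual acclimation are untested, so treat a single-batch optimum there as provisional. A first batch remains useful for detecting short-term activity and inhibition.

By default, passage at and above the apparent optimum, and report the fastest temperature at which rates stay stable.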